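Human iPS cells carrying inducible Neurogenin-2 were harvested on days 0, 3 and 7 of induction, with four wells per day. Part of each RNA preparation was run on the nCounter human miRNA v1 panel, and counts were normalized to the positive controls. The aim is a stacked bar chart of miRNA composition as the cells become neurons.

Counts reflect abundance multiplied by detection efficiency, so a low count is ambiguous. This panel can miss miR-124 even when it dominates neurons, so measure it by qPCR regardless. Evidence is limited, but running synthetic miR-124 tests the probe.

Each PCR cycle roughly doubles product, making the target-to-anchor ratio about 2^(Cq anchor − Cq miR-124), where an anchor is any miRNA both platforms measure well. Multiplying by the anchor's count therefore estimates the missing count. Average over at least two anchors per well, substitute the result, labeled qPCR-derived, and recompute every share, since all shares use the same total.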